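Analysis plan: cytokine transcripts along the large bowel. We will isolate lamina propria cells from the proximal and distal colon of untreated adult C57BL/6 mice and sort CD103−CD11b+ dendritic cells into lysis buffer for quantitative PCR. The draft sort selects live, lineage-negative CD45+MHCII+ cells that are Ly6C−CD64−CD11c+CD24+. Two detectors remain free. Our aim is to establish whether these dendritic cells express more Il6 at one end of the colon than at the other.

A transcript measurement from sorted cells averages over everything that entered the tube. In mouse colon, roughly 30% of the drafted gate is CD14+, comprising genuine dendritic cells and atypical macrophages that carry no CD64, F4/80, CD88 or CX3CR1. These macrophages are rich in Il6, and the mixture varies along the colon, so a difference in composition could pass for gene regulation.

We will therefore assign the free detectors to CD14 and CD26 and display the final gate on those axes. CD103+ dendritic cells will mark the CD14−CD26+ position, and conventional macrophages the CD14+CD26− position. CD14 will stay out of the dump channel, since excluding it would sacrifice a real dendritic cell subset.

Each segment will yield three tubes: CD14−CD26+ conventional dendritic cells, CD14+CD26+ colon-specific dendritic cells, and CD14+CD26− macrophages. The primary analysis will compare Il6 between segments within each CD26+ subset, paired by mouse. Macrophage values will be reported separately.

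Because these identities rest on one laboratory's work, we will check spare sorted cells for dendritic or vacuolated morphology.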